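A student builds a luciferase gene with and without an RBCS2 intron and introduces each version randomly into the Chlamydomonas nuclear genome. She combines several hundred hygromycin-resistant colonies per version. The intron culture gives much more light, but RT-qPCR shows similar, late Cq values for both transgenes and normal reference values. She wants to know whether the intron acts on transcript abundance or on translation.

**1. Has she shown an effect on translation?**

No. Expressers make up anywhere from under 5% to about 80% of resistant colonies and are often the minority. Model the signal as f × m + b, with f the fraction expressing, m their mean level and b background. When b dominates, mRNA ratios approach one, while a sensitive luciferase assay can still separate the constructs.

**2. What should she do next?**

She should assay about 160 random clones per version, subtracting parental luminescence and dividing by chlorophyll fluorescence. If few express, she should expand and retest the brightest five of each, combine equal cell numbers and extract DNase-treated RNA. She then calculates ΔCq as transgene minus reference, subtracts the intronless ΔCq and reports 2^(−ΔΔCq), replicating with fresh transformations.

**3. How far can she trust that answer?**

It describes top expressers, so the fraction expressing and unselected pool activity belong beside it. The dilution explanation is not directly tested, and experience varies among labs. She should verify that amplification clears parental and no-reverse-transcriptase controls and that mRNA rises with light output.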